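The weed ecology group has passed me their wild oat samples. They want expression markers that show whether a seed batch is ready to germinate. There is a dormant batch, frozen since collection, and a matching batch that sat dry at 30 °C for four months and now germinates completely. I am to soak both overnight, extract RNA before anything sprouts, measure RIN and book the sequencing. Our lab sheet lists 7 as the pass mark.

I should budget for a RIN about two units lower in the warm-stored batch, and arrange acceptance near 6 with one tolerant library method for everything. Afterripened seeds can germinate perfectly while yielding poorer RNA, and I cannot rely on an overnight soak to restore it. Our pass mark could eliminate every nondormant sample. My estimate is borrowed from limited red rice evidence, so I will pilot both oat batches first.

I will extract them together. A steady deficit beside clean dormant controls would suggest the treatment is responsible, making repeat extractions of little use. Bad controls, scattered values or scores far below 6 would send me back to my technique.

The danger for marker selection is that integrity and germinability change together, so regressing out RIN could erase the markers I want. I will add a wet incubation too cold for germination to get another low-RIN group, then compare gene detection, dominant transcripts and clustering. Any fermentation or respiration marker needs extra caution, since it might just report recovery from storage.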